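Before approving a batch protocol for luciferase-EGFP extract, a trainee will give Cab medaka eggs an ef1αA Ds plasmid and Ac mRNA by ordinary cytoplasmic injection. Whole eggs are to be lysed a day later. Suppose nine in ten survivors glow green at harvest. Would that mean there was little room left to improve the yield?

1. Do not infer yield from that percentage. Most survivors glow even when output is low.

2. Try the yolk, which roughly triples this construct's lysate activity at a modest survival cost. Inject 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA at the one-cell stage.

3. Give siblings an equal cytoplasmic dose for comparison, and leave others uninjected for background.

4. Lyse after one day at 28°C. Compare background-subtracted activity per injected egg, so that deaths count, and approve the site that wins over a few clutches.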